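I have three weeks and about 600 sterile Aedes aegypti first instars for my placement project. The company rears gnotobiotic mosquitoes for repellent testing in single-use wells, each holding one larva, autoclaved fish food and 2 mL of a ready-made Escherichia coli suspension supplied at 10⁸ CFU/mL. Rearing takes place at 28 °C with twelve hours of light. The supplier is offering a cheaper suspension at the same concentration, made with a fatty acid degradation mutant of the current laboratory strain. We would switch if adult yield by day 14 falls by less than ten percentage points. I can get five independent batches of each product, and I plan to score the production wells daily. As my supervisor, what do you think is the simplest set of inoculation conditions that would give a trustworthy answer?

Start from the decision the company has to make, which is whether the cheaper product works as supplied. That suggests a direct comparison, but let's check whether it could mislead you.

The mutant might persist less well once easily used nutrients run out, while the larva keeps grazing it down. A heavy inoculum could mask that weakness, which would tempt you to add lower doses. But production always starts with 2 mL at 10⁸ CFU/mL, and the wells are single-use, so nothing depends on regrowth from a small carryover. Failure at a lower dose would not change the purchase.

Could that many bacteria instead compete for food, deplete oxygen or alter the fats available to the larva? Possibly, but any such harm would appear in your production wells. Washing the cells or adjusting their density would only remove differences you would be buying. Slower development is covered too, because adults emerging after day 14 do not count.

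The remaining concern is precision. With 300 larvae per product and an assumed 80% yield, the standard error of the difference is √(2 × 0.8 × 0.2 ÷ 300), or about 3.3 percentage points, before batch variation. Against a ten-point margin, you have few larvae to spare for extra treatments.

I would use just two conditions, the current and mutant suspensions, each undiluted under normal production settings. Give each of the ten batches about 60 wells and count live adults by day 14 out of all larvae started. Randomize larvae and well positions, and calculate uncertainty with batches as the replicates.

Switch only if the upper one-sided 95% confidence limit for the loss is below ten points. I tentatively expect similar yields at this dose. I am much more confident that this is the right comparison, although a true loss near the margin will probably leave it inconclusive.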